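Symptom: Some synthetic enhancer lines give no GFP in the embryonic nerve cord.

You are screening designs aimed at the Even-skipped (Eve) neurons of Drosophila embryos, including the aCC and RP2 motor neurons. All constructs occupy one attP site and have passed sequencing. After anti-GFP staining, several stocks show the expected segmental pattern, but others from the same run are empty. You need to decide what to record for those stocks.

**Possible causes:** The enhancer may be silent, or the stock may have lost or respecified the neurons. Sequencing, a fixed insertion site and good staining in other stocks cannot distinguish these causes. Nor can viewing more embryos for GFP. Recording "inactive" by default risks rejecting a working design and missing a developmental defect. The frequency of this problem is not established, so test your own stocks.

**Action:**

1. Stain each empty stock for endogenous Eve as well as GFP. This is the decisive step. Choose primaries from different hosts and secondaries with separate spectra. Examine about ten stage-matched, transgene-carrying embryos per stock beside an expressing stock.
2. Identify the neurons by their positions in each segment, since Eve also marks other cells. Scan the entire thickness of the nerve cord and score both channels in each embryo. Judge cell number and Eve intensity against the control.
3. Record the outcome as shown below, with embryo counts.

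| Observation | Class | Suggested record |
|---|---|---|
| GFP overlaps Eve in the target neurons. | Active | "The Eve-positive target neurons expressed GFP." |
| Eve is normal and GFP is absent. | Inactive at this stage | "Eve-positive neurons were present without detectable GFP." |
| Both are absent. | Inconclusive | "The target positions lacked Eve and GFP. Neuron loss is possible, and the enhancer could not be evaluated." |

4. When both are absent, inspect the pericardial cells and anal pad. Eve signal there makes a technical fault unlikely. If the whole embryo lacks Eve, repeat the stain.
5. Pursue confirmed absences with another marker, a DNA dye, motor nerve morphology and a second transformant. Missing Eve is not proof that neurons died or that the design caused the change.
6. Tally each class separately. Quote the hit rate as active stocks over all stocks screened, including inconclusive ones, to avoid exaggerating it.

**Note:** Omit the Eve stain if an independent label already confirms these neurons. If neither check is available, record that GFP was undetected and that the neurons' presence was not examined.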